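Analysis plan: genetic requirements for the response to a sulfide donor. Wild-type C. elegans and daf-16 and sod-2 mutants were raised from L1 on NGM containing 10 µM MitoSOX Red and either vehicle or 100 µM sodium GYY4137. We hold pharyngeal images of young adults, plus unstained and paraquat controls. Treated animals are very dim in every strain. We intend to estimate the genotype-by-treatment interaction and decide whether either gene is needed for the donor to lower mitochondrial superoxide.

The donor and the probe were in the same agar. At these concentrations, sodium GYY4137 can quench MitoSOX on the plate, so every strain could go dark regardless of its biology. We might then wrongly declare both genes dispensable. Neither existing control would warn us, since neither combines donor with dye. Evidence for this interference is limited and qualitative, so we will check it ourselves and collect new images before fitting the interaction.

1. We will prepare seeded, worm-free plates with vehicle, donor, dye plus vehicle, and dye plus donor, copying the original mixing order and incubation. We will compare color and fluorescence.
2. Since unoxidized dye is faint, we will repeat these mixtures in buffer with xanthine and xanthine oxidase. Retained signal equals (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A shortfall from one beyond replicate variation makes co-exposure unreliable.
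3. Most importantly, we will separate treatment from staining. Synchronized L1 larvae will reach young adulthood at 20°C on donor or vehicle without dye.
4. After three M9 washes, all groups will stain in darkness on identical donor-free plates containing 10 µM MitoSOX by total plate volume. This procedure is unvalidated and the response may fade, so a pilot will find the shortest exposure that lifts vehicle animals clearly above autofluorescence.
5. Worms will clear gut dye for one hour on seeded, reagent-free plates. We will then measure the terminal pharyngeal bulb in raw images taken at fixed settings.
6. Controls given donor briefly before washing should match vehicle animals. This checks carryover but cannot exclude interference from internalized donor.
7. We will measure membrane potential in each group, because depolarization lowers probe uptake.

Only the new images will enter the interaction model. Near-background values will be investigated as probe failure, and any genetic conclusion will need support from an encoded mitochondrial redox sensor.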